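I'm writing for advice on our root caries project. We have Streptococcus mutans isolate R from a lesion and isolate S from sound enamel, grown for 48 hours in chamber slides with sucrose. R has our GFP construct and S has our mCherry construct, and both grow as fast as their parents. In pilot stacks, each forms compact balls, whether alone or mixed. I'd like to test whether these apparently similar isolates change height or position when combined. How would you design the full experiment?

Each of your images is produced by an isolate together with the construct it carries. In sucrose, the cells make glucan and settle into a lawn or aggregates, and an mCherry construct can shift that outcome in one isolate while leaving another as it was. R might therefore form balls naturally while S does so only when labeled, making different isolates look alike. Equal growth rates, or even equal biomass, would not reveal this.

Start by making R-mCherry and S-GFP. Grow all four labeled strains and the two unlabeled parents in separate chambers under your 48-hour conditions, on at least three independent occasions. Give this stage the most care, since everything else rests on it.

Counterstain every chamber with the same dye, spectrally clear of both reporters, and use fluorescent dextran to reveal glucan. Acquire at least five stacks per chamber. Record whether each strain makes a lawn or aggregates, along with its coverage, aggregate size and thickness.

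A strain fails if it consistently lies further from its parent than replicate variation allows. Where green and red versions disagree, trust whichever matches the parent.

Next, assign colors. If S-mCherry is the sole failure, proceed with R-mCherry and S-GFP, and keep the pilot mixtures out of your averages. If nothing fails, grow both color combinations and verify that each isolate keeps its position when the colors switch. If you cannot form a passing pair, rebuild with a different vector or reporter.

For the main experiment, inoculate the selected strains singly and 1:1, with equal total cell numbers. Measure height, volume per area and partner overlap for each isolate, examining side views alongside projections. Each strain's baseline is that same labeled strain alone.

There is no reason to abandon mCherry generally. Support for this effect is limited, its frequency is unknown, and the resistance marker could be responsible instead of the protein.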